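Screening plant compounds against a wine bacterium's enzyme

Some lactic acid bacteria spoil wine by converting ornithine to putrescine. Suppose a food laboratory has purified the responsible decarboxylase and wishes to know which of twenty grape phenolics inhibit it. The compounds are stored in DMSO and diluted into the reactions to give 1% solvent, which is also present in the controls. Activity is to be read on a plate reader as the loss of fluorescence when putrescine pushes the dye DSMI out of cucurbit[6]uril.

A displacement reporter responds to anything that occupies its host, including the solvent. DMSO binds cucurbit[6]uril with an association constant of only about 1,200 M⁻¹, but a 1% solution is 140 mM and vastly outnumbers the dye. As an approximation:

Fraction of signal remaining = 1/(1 + DMSO%/0.056)

At 1%, about a twentieth remains. Active and inhibited reactions both look dark from the outset, and giving the controls equal solvent merely darkens them too. The essential requirement is to bring DMSO down to about 0.005% or less at detection.

First, establish the local limit, since this guide value has not been widely verified. Add graded DMSO concentrations to the complex and to free dye. Competition dims only the complex. Choose a level that preserves the window, meaning the difference between readings with no putrescine and with saturating putrescine.

Second, use aqueous stocks for any compounds that allow it. These can be followed continuously.

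Third, incubate the remaining compounds with enzyme and substrate alone, then dilute timed aliquots into reporter and read without delay. Divide the reaction's solvent percentage by the limit to obtain the minimum dilution: 1/0.005 is 200-fold.

Fourth, confirm sensitivity. At that dilution, 100 µM ornithine can yield no more than 0.5 µM putrescine. Standards matched for substrate and solvent guide the choice of enzyme amount, incubation time and substrate level. Raising substrate masks competitive inhibition, whereas weaker buffer can help if the pH stays stable. If the product is still undetectable, consider derivatisation with the fluorogenic reagent DAB, which reportedly tolerates nearly 3% DMSO.

Finally, run controls without enzyme. Vehicle should scarcely alter either the brightness or the drop caused by added putrescine, and each phenolic must leave the reporter undisturbed. Only then does sustained high fluorescence mean inhibition. The enzyme's own tolerance of 1% DMSO is a separate question and needs its own control.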